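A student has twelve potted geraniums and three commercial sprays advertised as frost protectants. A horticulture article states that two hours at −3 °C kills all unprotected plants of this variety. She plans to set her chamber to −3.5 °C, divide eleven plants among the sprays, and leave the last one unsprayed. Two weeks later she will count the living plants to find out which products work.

**1. What should she change first?**

She should enlarge the control group on the assumption that some unsprayed plants will live. That means testing one spray, with six plants randomized to it and six to control. Even this detects only very large effects. If all six sprayed plants and three controls lived, a one-sided Fisher's exact test would give only 0.09.

**2. Why can't the article stand in for those controls?**

Its claim might rest on one plant. After n deaths out of n, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n), or 95% for one plant and 39% for six. Until she knows n and that the conditions match, the baseline is unverified. An extra half degree of cold does not verify it, but enough untreated runs in her own chamber could.

**3. Suppose she keeps her plan, two of four plants given one spray live, and the control dies. What can she report?**

She should give the counts and say that the trial cannot tell whether the spray helps. The one-sided p-value is 0.6, and an inert spray could easily produce that outcome.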